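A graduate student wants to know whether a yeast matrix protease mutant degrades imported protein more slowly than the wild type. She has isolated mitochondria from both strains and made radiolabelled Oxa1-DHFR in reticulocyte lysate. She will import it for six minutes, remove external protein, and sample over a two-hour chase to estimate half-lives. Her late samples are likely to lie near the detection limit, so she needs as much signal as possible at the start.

**Question 1. How should she prepare the precursor to obtain measurable late time points?**

She should keep it in undiluted lysate. Precipitating with ammonium sulfate and dissolving in 8 M urea would unfold DHFR, but can lower import with this strong presequence. Oxa1's presequence binds TOMM34, which opposes aggregation and assists import, and the treatment probably removes such factors. Lower loading would push her late bands into the background and make the half-lives unreliable.

**Question 2. How should she carry out the pulse?**

She should prewarm about 50 µg of mitochondria per sample, with Tom70 intact, for ten minutes at 30°C in import buffer containing 2 mM ATP and 2 mM NADH. Lysate goes in last, with immediate mixing. Beginning at 1% lysate, she should titrate lysate and mitochondria to a signal plateau. A tenfold dilution into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4, ends the pulse. If she must predilute the precursor, purified TOMM34 at 3 mg/ml helps, whereas albumin is no substitute.

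**Question 3. How does she verify the loading and obtain half-lives?**

Support for this choice is limited to a few DHFR fusions, so she should first compare untreated and denatured halves of one translation with her own pulse. She should digest with proteinase K (100 µg/ml, 30 minutes on ice), including samples without membrane potential to reveal resistant external DHFR. Efficiency is protected mature signal divided by input, corrected for methionines lost on cleavage, but the larger absolute protected signal decides. Poor import calls for an aggregation test, spinning diluted precursor alone at 30,000g for 15 minutes.

Using the same preparation for both strains, she then inactivates the protease, reisolates the mitochondria and starts the chase. If decay is exponential, she fits S(t) = S(0) × exp(−kt) and reports ln(2)/k for each strain.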